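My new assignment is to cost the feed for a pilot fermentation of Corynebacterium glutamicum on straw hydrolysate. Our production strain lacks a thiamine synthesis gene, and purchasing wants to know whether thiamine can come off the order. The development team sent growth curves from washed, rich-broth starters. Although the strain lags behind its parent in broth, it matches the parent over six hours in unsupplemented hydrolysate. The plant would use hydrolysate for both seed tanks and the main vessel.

Keep thiamine in the budget until the strain has been retested from a thiamine-limited starter, with an add-back control. That is the advice I'll send today.

My concern is that washed cells retain their cofactor and reuse it. With starting content Q and a minimum requirement Qmin in hydrolysate, they can manage about log2(Q/Qmin) doublings with no supply. An eightfold excess covers three, which could be the whole flask test. A thousandfold expansion at the plant takes ten. The lag in broth is no assurance of empty cells, since demand may change with the feed.

Here is the work I'll request.

1. We confirm that the strain requires thiamine in defined medium. If it does, a thiamine-free starter won't give usable cells.
2. We run a dilution series and select a concentration that reduces final biomass while leaving cells viable. This step matters most.
3. We grow the production strain and parent at that concentration and with excess thiamine, so that depletion can be distinguished from the change of medium.
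4. We inoculate hydrolysate from all four starters, with and without thiamine. The supplement needs its own titration and may be much larger than the starter dose.
5. We take viable counts immediately, compute doublings as log2(final count/initial count), and continue through at least as many generations as the plant requires, transferring as needed and watching for a late plateau.

If only the depleted production strain falls behind and thiamine restores it, I'll cost the supplement using the rescue titration. If thiamine doesn't help, we must examine starvation damage, delivery, or a missing pathway intermediate before I quote. Comparing early and late pathway blocks would address the last. If depleted cells keep up throughout, growth on this hydrolysate gives me no reason to buy it.

The support for this concern is indirect and comes from a different bacterium and cofactor. For now, I'll record only that broth-grown cells showed no defect over six hours.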